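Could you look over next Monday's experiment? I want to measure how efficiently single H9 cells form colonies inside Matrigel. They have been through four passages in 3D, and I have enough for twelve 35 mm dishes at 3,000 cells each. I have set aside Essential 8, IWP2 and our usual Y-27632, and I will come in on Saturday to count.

Get some serum albumin before Monday. At that density, in a medium with no albumin of its own, Y-27632 leaves many capable cells to die, so Saturday's count would underestimate your H9s. I recommend seeding in 1% (w/v) albumin plus 10 µM Y-27632.

Because findings differ from lab to lab, use your twelve dishes to confirm that choice. Give three Y-27632 only, three albumin only, three both, and three 10% CloneR. I would expect the last two groups to be similar and to beat Y-27632 only, but you will have to measure the margin. Include 2 µM IWP2 in every dish all week.

On Monday, filter the media after dissolving the albumin. Take up each dish's cells in 100 µL of its assigned medium and blend in 100 µL Matrigel. Incubate at 37°C for 30–60 minutes before adding 3 mL of matching medium. On Tuesday, remove albumin and CloneR, keeping Y-27632 wherever you added it. On Saturday, divide each colony count by 30 to get percentage cloning efficiency.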